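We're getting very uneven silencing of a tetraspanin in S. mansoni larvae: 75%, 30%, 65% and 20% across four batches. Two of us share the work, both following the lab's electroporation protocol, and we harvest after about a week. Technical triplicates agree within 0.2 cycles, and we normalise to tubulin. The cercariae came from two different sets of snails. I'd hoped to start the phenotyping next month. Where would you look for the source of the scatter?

I'd look first at who did which batch. Two good and two poor results suggest one thing being done two ways, and your tight triplicates only vouch for the qPCR pipetting. List operator, snail set, dsRNA prep and exact harvest day for each run, then check these in order:

1. Handling may differ in ways the protocol leaves open. Watch each other, and agree on larval age, number per cuvette, residual medium, resuspension before pulsing and, especially, whether the dsRNA stays in afterwards. Newly transformed schistosomula keep taking up long dsRNA in culture, probably by swallowing it, so rinsing after the pulse can weaken silencing.
2. Larval quality may vary between snail sets. Use cercariae within two hours of shedding, remove tails consistently and set a viability cutoff of about 90%.
3. Harvest timing may shift the baseline, as both tetraspanins and tubulin can change during development. Fix the day, use same-batch irrelevant dsRNA controls and add a second reference, such as GAPDH.
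4. The dsRNA may vary. Check it on a gel and aliquot one large prep.

The quickest decisive test is for both of you to treat larvae from both snail sets on the same day, with shared dsRNA and duplicate cuvettes. See whether knockdown follows the person or the snails. The effect of rinsing varies between labs, so if either of you rinses, split each cuvette into rinsed and unrinsed wells.

If it stays erratic, try continuous soaking at about 30 µg/ml, which may work without a pulse. Next month is still realistic, provided you measure knockdown in every phenotyping batch and set your acceptance threshold beforehand.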